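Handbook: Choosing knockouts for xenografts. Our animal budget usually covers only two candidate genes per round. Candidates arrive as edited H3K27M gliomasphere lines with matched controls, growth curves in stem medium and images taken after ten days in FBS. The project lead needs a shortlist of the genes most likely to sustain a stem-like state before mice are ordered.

The usual approach is to rank candidates by early sphere loss, but controls flatten too, so an important gene can be dropped as inactive. Base the shortlist on later regrowth.

1. Plate one million dissociated, serum-naive cells per T25 in DMEM/F-12 with 10% FBS and no B27 or growth factors. Large numbers ensure that rare resistant cells are represented.
2. Maintain the flasks unpassaged for at least four to five weeks, retaining floating cells at feeds. Spheres may return only after weeks of cell death.
3. Count floating spheres in ten random fields, across three independent experiments. Convert to flask totals as mean count × flask area ÷ field area.
4. Check target protein in spheres and attached cells separately at week ten, because attached controls can turn the gene off.
5. Favor knockouts that fail to regrow spheres when controls succeed, yet grow well in stem medium. Poor growth in both media may mean general unfitness.
6. Leave candidates unranked if their controls never regrow. Evidence linking this readout to tumor growth is limited, so the xenografts remain the test.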